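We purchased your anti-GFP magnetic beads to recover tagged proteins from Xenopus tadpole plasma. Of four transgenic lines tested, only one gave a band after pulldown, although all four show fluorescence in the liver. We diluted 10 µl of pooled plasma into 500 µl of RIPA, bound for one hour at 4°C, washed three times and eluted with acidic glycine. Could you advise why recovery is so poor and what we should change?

The likeliest cause is that three of the fusions are scarce in plasma. Your positive line shows that the beads can work, and liver fluorescence demonstrates expression but not secretion.

To locate the loss, run an anti-GFP blot of liver lysate, about 1 µl of undiluted plasma, the unbound fraction, the eluate and the beads boiled after elution. Include your positive line and a nontransgenic control.

- If signal is strong in liver but weak or absent in plasma, try 30 to 50 µl of plasma, collected with protease inhibitors. Check that each construct has a signal peptide ahead of GFP and no membrane anchor or retention signal.
- If signal remains on the beads, acid elution is incomplete. Elute in 25 µl of 2× SDS sample buffer at 95°C for five minutes. If you need glycine, elute twice and neutralize immediately.
- If the fusion is in plasma but neither on the beads nor in the eluate, binding is poor. Replace RIPA with TBS containing 0.05% Tween-20 for binding and washes, since plasma needs no lysis.

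If material allows only one attempt, combine more plasma, 200 µl of the mild buffer, overnight binding at 4°C and SDS elution, then load everything. Should those lines remain negative, test the constructs in cultured cells, comparing medium with lysate to see whether they are secreted.

Even with strong liver expression, a blank lane doesn't show that the native protein fails to circulate, since GFP can hinder secretion or be cleaved off. If you need to interpret the negatives, run five or more similarly tagged, known plasma proteins of varied abundance to see how often your assay misses them.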